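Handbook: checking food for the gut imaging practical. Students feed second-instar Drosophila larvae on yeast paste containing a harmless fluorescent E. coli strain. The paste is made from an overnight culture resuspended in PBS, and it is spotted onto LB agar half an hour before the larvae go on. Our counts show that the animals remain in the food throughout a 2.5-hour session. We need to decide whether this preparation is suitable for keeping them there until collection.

1. Check what lies under the food. Plain agar or agarose can hide avoidance, apparently because stationary-phase bacteria need more nourishment than yeast paste provides before they make aversive cues. These patches spent 30 minutes on LB, so that concern does not apply.
2. Read the counts as usual, dividing larvae off the food by total larvae at each time. A consistently low fraction means no rapid avoidance under these conditions, as expected for harmless E. coli.
3. Use the preparation unchanged, since the counts cover the whole session.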